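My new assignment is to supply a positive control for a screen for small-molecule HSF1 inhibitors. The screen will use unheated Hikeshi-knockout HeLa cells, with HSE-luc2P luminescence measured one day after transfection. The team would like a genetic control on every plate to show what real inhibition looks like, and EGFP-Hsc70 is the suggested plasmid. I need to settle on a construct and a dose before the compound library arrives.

First I must get a nuclear localization signal onto that fusion. These cells have lost Hsc70's import carrier, and the chaperone cannot turn the reporter down without a way in. The suggested plasmid makes wells brighter, which would put my inhibition control above the negative control. The nuclear version darkens them strongly, and more so at higher doses.

The extra brightness could stem from longer-lived luciferase or from heightened HSF1 activity. Since the firefly enzyme is an HSP70 client, I want my control to prove itself on RNA as well.

I will titrate the nuclear construct against EGFP alone, holding total DNA and solvent constant. Untargeted and export-tagged fusions will sit beside it as compartment controls. A Hikeshi plasmid also brings the signal down, so it can serve as a second reference. From matching wells I will measure HSPA1A and DNAJB1 by qPCR.

The screening plates will get the lowest dose of nuclear Hsc70 that separates cleanly from EGFP in luminescence and also reduces both transcripts.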